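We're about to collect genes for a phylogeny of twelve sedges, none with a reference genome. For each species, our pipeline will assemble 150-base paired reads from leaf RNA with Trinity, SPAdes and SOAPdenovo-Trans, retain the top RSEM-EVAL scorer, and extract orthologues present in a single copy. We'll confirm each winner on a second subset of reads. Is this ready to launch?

Your confirmation changes the reads but inherits the criterion, and checks that share a constraint can agree for that reason alone. Repeated simulations of a ring-shaped peptide can all settle on one wrong shape because none crosses the same energy barrier. A different protocol exposes the false agreement.

Your shared constraint is RSEM-EVAL's taste for completeness. Despite penalising size, it can pass heavily duplicated or misassembled output. Redundant contigs may then resemble extra gene copies, and your single-copy filter would discard useful loci.

Add TransRate before launching. It leans towards correctness and low duplication, overlooks fragmentation, and can nearly invert the ranking, so either score alone largely decides the contest in advance. Not every lab sees this, so test it on your sedges, with identical reads and a 200-base cutoff throughout. Where they disagree, use complete BUSCOs and near-full protein coverage by single contigs to remove fragmented or incomplete candidates. Among comparably complete survivors, take the one with the lowest BUSCO duplication and fewest uncovered bases.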